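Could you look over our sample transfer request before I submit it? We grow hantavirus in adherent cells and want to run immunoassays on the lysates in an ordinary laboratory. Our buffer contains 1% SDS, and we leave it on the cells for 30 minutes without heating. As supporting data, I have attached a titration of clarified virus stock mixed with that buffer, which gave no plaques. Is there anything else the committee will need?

Hold the request, because your titration describes free particles and you will be carrying out lysed cells. Expect those to remain infectious in unheated 1% SDS. Harshness is a poor guide here, and half an hour in 0.5% NP-40 is the better candidate, although the evidence is narrow.

Treat replicate infected monolayers at your highest cell number and lowest buffer volume. Remove the detergent, confirm that spiked virus grows in similarly processed uninfected lysate, and include a saline-treated infected control. Allow at least 7–9 days on fresh cells, then test supernatants for immunostained plaques. Any positive treated replicate disqualifies the buffer.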